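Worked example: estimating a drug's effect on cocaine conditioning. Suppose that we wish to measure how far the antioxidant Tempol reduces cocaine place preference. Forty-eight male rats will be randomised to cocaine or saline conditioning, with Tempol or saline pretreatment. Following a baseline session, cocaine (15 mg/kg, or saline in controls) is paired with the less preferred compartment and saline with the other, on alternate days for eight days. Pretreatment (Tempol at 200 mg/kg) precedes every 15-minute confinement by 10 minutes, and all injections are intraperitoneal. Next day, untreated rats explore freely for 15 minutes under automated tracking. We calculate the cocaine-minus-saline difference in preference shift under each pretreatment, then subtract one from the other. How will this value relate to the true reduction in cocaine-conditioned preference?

The obvious reading is that this difference of differences measures how much Tempol reduces cocaine-conditioned preference. That could fail if Tempol were itself aversive or rewarding and became associated with one compartment. Here, however, it precedes every confinement, so both compartments are paired with it equally. Any remaining shift caused by Tempol alone, such as altered habituation to the less preferred side, also occurs in the Tempol-treated saline controls and is subtracted out. Testing without pretreatment keeps acute drug effects out of the final measurement.

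The obvious reading therefore holds, and the value estimates the true reduction in cocaine-conditioned preference, within sampling error.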